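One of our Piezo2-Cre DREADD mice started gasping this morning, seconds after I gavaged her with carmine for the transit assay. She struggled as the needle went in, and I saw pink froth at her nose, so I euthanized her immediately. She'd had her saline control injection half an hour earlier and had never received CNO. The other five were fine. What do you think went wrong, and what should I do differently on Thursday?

Most likely the dose entered her trachea, and the pink froth was carmine. Reflux with aspiration is next, then esophageal perforation. Without CNO, the DREADD is an unlikely culprit. If you kept her, dye in the airways confirms misdosing or aspiration, while dye free in the chest indicates perforation.

For Thursday:

- Have someone experienced watch you scruff, keeping her head and body aligned.
- Use a flexible 20 to 22 gauge tube, premeasured from mouth to last rib. A sucrose dip encourages swallowing.
- If she struggles or you feel resistance, withdraw and rest her. Stop after two attempts.
- Check her breathing, give about 150 µL slowly, and watch for 15 minutes.
- Avoid anesthesia, which slows transit.

Euthanizing her promptly was right. Report it to your vet and recheck the other five today.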